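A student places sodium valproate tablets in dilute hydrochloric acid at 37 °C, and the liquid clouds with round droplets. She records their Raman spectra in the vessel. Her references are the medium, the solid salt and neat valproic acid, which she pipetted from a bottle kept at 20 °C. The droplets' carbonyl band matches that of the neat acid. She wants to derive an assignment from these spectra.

Each phase in the laser focus scatters roughly in proportion to its amount. After subtracting the medium, the spectrum is therefore

S(ν) ≈ a·A(ν) + b·B(ν),

where A is the neat acid spectrum, B is the salt spectrum, and a and b are nonnegative weights.

For a drug that is solid at the working temperature, this sum could be missing a term, c·C(ν), from an unmeasured polymorph growing in the droplets. If C and A shared the marker band, that band could not separate c from a. An independent test of crystalline order would then be needed at each location and time.

Here, however, the reference was pipetted neat at 20 °C. Valproic acid is a stable liquid at room temperature, and the vessel is warmer still. There is no driving force for it to crystallize, so c = 0.

The salt lacks the acid's carbonyl band, so in that region the sum reduces to S(ν) ≈ a·A(ν). The ordinary comparison is sufficient, and she can assign the droplets as liquid valproic acid.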